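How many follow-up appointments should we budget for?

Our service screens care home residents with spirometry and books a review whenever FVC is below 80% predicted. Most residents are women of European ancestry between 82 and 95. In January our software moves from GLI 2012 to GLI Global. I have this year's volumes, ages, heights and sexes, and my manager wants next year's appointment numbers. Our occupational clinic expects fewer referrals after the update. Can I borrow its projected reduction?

Accepted answer: No, your referrals could well rise. Working-age Europeans gain percent predicted, but at average height GLI Global predicts a larger FVC than every 2012 group beyond roughly 78 in women and 91 in men, and sooner in taller people. Most of your residents will therefore lose points.

The pooled model was refitted with one weight per ancestry group and sex. Europeans still dominate its oldest data, which apparently flattens the age curve.

Calculate both predictions for each resident, then take old percent predicted × old prediction / new prediction. Count the results below 80%, by sex and age band, and scale those proportions to next year's expected intake. Base your budget on that total. Allow for repeat attenders slipping under the threshold too, because the new prediction falls more slowly with age.

Repeat the count with GLI 2012 Other, which needs no ancestry assignment and keeps the old age trajectory. Show both totals if they imply different staffing. GLI Global is the recommended reference, but both have sparse data at these ages, so extra referrals need not mean extra disease.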